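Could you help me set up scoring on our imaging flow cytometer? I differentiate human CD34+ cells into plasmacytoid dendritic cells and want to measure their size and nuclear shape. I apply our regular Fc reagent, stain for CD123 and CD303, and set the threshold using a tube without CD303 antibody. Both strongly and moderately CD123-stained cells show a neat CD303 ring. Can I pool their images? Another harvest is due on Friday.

Hold off pooling. Antibody caught nonspecifically, probably by CD64, also makes a surface ring. On moderately CD123-stained cells this can withstand regular blocking, and your antibody-free control cannot reveal it.

On Friday, split the harvest. Prepare half as before, and give half human IgG together with a commercial Fc blocker for 15 minutes, leaving both in during staining. Compare CD303 intensity within each CD123 group. Expect rings to fade on moderate cells and remain on strongly stained ones, which you should then score. Evidence comes from limited conventional cytometry, so check any surviving moderate-cell signal against CLEC4C mRNA in sorted cells.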